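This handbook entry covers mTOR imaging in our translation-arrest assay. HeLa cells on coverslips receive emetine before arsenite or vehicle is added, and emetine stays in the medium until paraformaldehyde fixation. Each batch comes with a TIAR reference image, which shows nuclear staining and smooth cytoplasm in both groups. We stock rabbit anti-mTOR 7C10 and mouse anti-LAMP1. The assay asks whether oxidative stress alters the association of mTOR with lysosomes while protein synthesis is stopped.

Use 7C10 as the sole mTOR antibody, together with LAMP1. In cells that form stress granules, this clone can miss granule-associated mTOR, and a map of both pools requires parallel coverslips with an antibody such as sc-1549-R. Here, emetine holds mRNA in polysomes and prevents granule assembly, as the smooth cytoplasmic TIAR confirms. The ordinary stain is sufficient.

1. Fix vehicle and arsenite coverslips together, permeabilize with Triton, and block them identically. Differences in processing can otherwise resemble a treatment effect.
2. Apply 7C10 and anti-LAMP1 to the same coverslip, wash, and add cross-adsorbed secondary antibodies. The different host species allow the two signals to be distinguished.
3. Include a secondary-only sample, and check new antibody lots on mTOR knockdown cells. These controls show how much of the visible staining is background.
4. Choose fields in the LAMP1 channel and acquire them at fixed, unsaturated settings. This avoids favoring cells with striking mTOR puncta and keeps intensities measurable.
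5. Build lysosome masks from LAMP1 alone. Masks drawn from mTOR would omit lysosomes that have lost the protein.
6. Subtract background and divide mean mTOR intensity inside the mask by mean intensity in nearby cytoplasm. The local reference reduces the influence of cell thickness, which matters if lysosomes gather beside the nucleus.
7. Average the cell ratios within each independent experiment, then compare arsenite with vehicle. Cells sharing a coverslip are not independent replicates.
8. Record the outcome as lysosomal mTOR enrichment. This stain does not establish that intact mTORC1 is present, because Raptor can leave while mTOR remains.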